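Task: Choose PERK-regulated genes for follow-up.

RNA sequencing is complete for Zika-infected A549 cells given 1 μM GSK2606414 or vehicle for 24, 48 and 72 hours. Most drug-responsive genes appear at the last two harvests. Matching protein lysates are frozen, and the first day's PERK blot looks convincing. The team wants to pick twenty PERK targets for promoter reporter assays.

Most hits come from 48 and 72 hours, just when this drug can also partially suppress IRE1α phosphorylation. That effect is not expected at 24 hours, so the existing blot cannot justify calling the late genes PERK targets.

Before cloning, blot every harvest for PERK, phospho-IRE1α, total IRE1α and a loading control. Include mock and thapsigargin controls with and without drug. XBP1 splice reads and ATF4 protein are poor substitutes, because both decline while the sensors remain phosphorylated.

Confirm that PERK's upper band disappears. Divide phospho-IRE1α by total to obtain R, then calculate percent inhibition as 100 × (1 − treated R / vehicle R). Test paired log ratios from at least three independent experiments, and examine totals for protein loss.

Favor genes from times when PERK is blocked and IRE1α is unchanged. Label the rest drug-responsive until PERK depletion or an unrelated inhibitor reproduces them. You can titrate at an affected time, but a dose that separates the sensors may not exist.

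Support for this pattern is limited, and reduced phosphorylation does not establish reduced nuclease activity. Do not relabel the late hits as IRE1α targets.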